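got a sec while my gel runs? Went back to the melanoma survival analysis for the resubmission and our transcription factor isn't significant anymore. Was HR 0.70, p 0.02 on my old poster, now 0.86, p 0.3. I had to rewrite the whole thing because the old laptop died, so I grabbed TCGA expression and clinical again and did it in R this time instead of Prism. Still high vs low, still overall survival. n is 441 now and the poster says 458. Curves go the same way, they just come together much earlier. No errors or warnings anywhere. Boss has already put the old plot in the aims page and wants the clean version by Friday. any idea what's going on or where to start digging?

My best bet is that the rewrite changed who's included and how their survival time is built. Prism and R should agree closely on identical data, so start with those 17 missing patients.

Count patients and deaths after each merge and filter, and look for "observations deleted due to missingness" in the coxph summary, since R drops them without warning. Time should be days_to_death for the dead and the latest follow-up for the living. Using follow-up for everyone can lose or mistime deaths, while missing later visits censors survivors early. The quickest check is to rerun with OS and OS.time from the TCGA Clinical Data Resource table, available on Xena.

Next, check the split. If the poster used an optimized cutoff and you're now using the median, that alone could explain the weaker effect. Unequal group sizes on the poster would give it away.

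Then check the samples and expression values. TCGA melanoma is roughly 80% metastases (barcode sample code 06, versus 01 for primaries), so keep one tumor per patient and see whether stratifying by type matters. Make sure you picked normalized expression, too, as raw counts would shuffle people between groups.

If your gene is around 1 TPM or less, a change of pipeline could also shuffle them: the poster may have used legacy RSEM values, while GDC now supplies STAR. Get both from Xena (already logged), check their correlation and who switches groups, and fit the same Cox model per standard deviation in the same patients. Choose your primary source beforehand and report both, calling the result processing-sensitive if the conclusions differ.

Search your email and shared drives for the Prism file, which contains the old data. Running those through R separates a data difference from a code difference. Failing that, compare the poster's time axis and censoring marks with yours, and try OncoLnc, which uses older TCGA data and exports a patient table. If that reproduces the poster, swap in your new patient list, survival times and groups one at a time.

For Friday, settle on the curated endpoints and a Cox model on continuous log expression, adjusted for age and stage, and report whatever it gives. The two estimates aren't far apart given their uncertainty, so the original may just have been fragile. Tell your boss today that the old plot hasn't reproduced yet and may need replacing.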